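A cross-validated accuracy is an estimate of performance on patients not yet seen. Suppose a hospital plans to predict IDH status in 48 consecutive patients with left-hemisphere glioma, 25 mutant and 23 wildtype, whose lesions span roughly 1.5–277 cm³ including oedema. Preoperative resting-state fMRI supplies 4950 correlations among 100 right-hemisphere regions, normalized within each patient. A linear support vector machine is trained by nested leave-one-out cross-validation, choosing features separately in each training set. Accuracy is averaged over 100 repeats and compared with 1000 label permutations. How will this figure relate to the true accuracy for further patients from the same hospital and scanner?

The correlations respond to neural coupling, but also to motion, vascular changes and mass effect. With lesions spanning such a range, your classifier could be reading tumour burden, or age, since wildtype patients tend to be older. It could then beat the permutations without any IDH-specific connectivity. That would alter the biological interpretation, but consecutive patients from the same hospital should carry the same associations, so it would not inflate the accuracy you are estimating.

Leakage would inflate it, but normalization is within each patient and feature selection stays inside the training sets. If the scans held no information about IDH status, you would expect accuracy around 50%, sometimes lower because leaving out a patient tilts training against that patient's class. The permutations capture this if they rerun the whole pipeline.

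The real limit is precision. Forty-eight patients give a standard error of roughly 6 to 7 percentage points, possibly more because training sets overlap. The 100 repeats reuse those patients and do not reduce that sampling uncertainty.

Your figure should be an approximately unbiased estimate for further patients with left-hemisphere glioma from that hospital and scanner, perhaps slightly pessimistic, with a rough uncertainty of 12 to 15 points either way.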